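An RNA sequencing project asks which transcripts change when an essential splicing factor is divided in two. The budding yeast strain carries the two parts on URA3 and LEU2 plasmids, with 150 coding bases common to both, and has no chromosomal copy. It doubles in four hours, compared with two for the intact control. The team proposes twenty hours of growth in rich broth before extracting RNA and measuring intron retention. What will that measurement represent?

It will represent all the cells present at harvest, which may include cells with a repaired gene. Recombination across the common bases could restore the factor, satisfying viability with just one plasmid.

Let split cells double every Ts hours and revertants every Tr hours. After t hours, their numbers are S = S0 × 2^(t/Ts) and R = R0 × 2^(t/Tr). Dividing gives R/S = (R0/S0) × 2^[t(1/Tr − 1/Ts)]. If revertants grow like the control, twenty hours enriches them 32-fold. Their well-spliced RNA would dilute the intron retention.

The starting ratio is unknown, so the outcome cannot be predicted or corrected from this formula. However, revertants that lose a marker stop multiplying under selection. Therefore, use synthetic medium without uracil and leucine for every plate and culture through to a log-phase harvest, and grow a doubly marked control likewise.

Revertants retaining both markers escape this argument. Immunoblot part of each harvest beside the control with antibodies against both fragments, and sequence only split cultures without detectable full-length protein.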